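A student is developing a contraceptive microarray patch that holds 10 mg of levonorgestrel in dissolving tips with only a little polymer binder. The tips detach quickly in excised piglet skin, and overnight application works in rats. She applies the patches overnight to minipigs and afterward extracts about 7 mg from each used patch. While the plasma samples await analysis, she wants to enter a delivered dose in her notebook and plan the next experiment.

**1. Can she record 3 mg as delivered?**

She can record it only as an upper bound. Missing drug may be on the dressing or skin surface, and true absorption could be near zero. She should assay both, check site skin for unabsorbed drug, and calculate F = (patch AUC / 10 mg) / (intravenous AUC / intravenous dose in mg), where AUC is the area under the plasma curve.

**2. Why might overnight application fail despite her earlier successes?**

A depot requires tips to hydrate and break away. When they consist largely of poorly soluble drug, this can take days in living minipigs, whose skin probably provides less water than soaked explants or rat skin. Peeling early withdraws the dose.

**3. What should she do next?**

She should test 24, 48 and 72 hours on live minipigs, inspecting tips, checking insertion depth and sampling plasma around removal and afterward. The right duration is the shortest tolerated one with no remaining tips, stable residual drug and lasting exposure. Too little is known to assume that 48 hours will suffice.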